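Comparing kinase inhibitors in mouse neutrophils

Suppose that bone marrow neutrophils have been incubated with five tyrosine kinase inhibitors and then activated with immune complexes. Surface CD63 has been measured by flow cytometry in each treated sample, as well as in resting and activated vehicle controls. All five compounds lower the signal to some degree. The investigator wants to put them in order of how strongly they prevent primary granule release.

This ordering requires a measurement of what the cells secrete. CD63 is carried on other vesicles as well as primary granules, so about half the stimulated signal can persist when release of the granule enzyme myeloperoxidase (MPO) has stopped entirely. Blocking a different pathway may reduce both together. The best inhibitor can therefore appear mediocre by CD63.

The single resting control is also inadequate. Disrupting kinase signaling can lower resting CD63, and a common baseline scores that drop as inhibition. Repeat the experiment as follows.

1. Pilot the stimulus. MPO may only double, so choose the number of replicates from the variability observed.
2. Prepare resting and activated wells for every inhibitor and for vehicle, matching cell numbers and exposure times.
3. After activation, chill and centrifuge the plate. Store the supernatants with protease inhibitors at −80°C.
4. Assay MPO by ELISA, starting near a 1:30 to 1:50 dilution and adjusting to fit the standard curve.
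5. Stain the unpermeabilized pellets for viability, Ly6G and CD63, recording intensity and percent positive. Exclude toxic treatments, since dead cells leak MPO.
6. For each readout within each experiment, calculate percent inhibition = 100 × [1 − (drug activated − drug resting) / (vehicle activated − vehicle resting)].
7. Order the compounds by mean MPO inhibition across at least three independent experiments, treating differences within noise as ties.

Report CD63 inhibition alongside, together with each compound's resting level relative to vehicle and its fold rise. Where baselines differ, stain permeabilized cells for total CD63. If the complexes are particulate, check whether the drugs prevent uptake. Where the readouts conflict, rely on MPO, preferably confirmed with elastase.

Evidence for the mismatch is limited and supplies no correction factor. It comes from knockouts and bacterial infection, and brief drug exposure may disturb baselines less. The paired measurements will show how much each effect matters here.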